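When a test leaves out the circumstance in which something matters, it underrates that thing. Mouse pups placed on entirely clean bedding often freeze instead of approaching their mother, probably because nothing smells familiar. Their attachment looks weak until a little bedding from home is mixed in.

Gels for carrying blood vessel cells to brain organoids are misjudged too. Tested alone and at rest, a dense gel seems to offer nothing. With an organoid inside and a shaker running, it survives handling and delivers the cells. In each case, the verdict belongs to the setting.

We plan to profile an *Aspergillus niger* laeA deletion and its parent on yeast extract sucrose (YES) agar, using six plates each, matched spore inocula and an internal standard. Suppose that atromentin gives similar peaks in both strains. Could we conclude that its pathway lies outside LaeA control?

This would be a general negative drawn from one environment. YES stands where the clean cage and resting gel stood, and would lead us to strike a dependent pathway from the list. The remedy differs, however, since here we offer less food instead of adding something.

YES bypasses the need for LaeA in making atromentin, asperrubrol and JBIR86, possibly by activating them through another route. Conclude only that LaeA is dispensable on YES. Compare the strains on Czapek yeast autolysate (CYA) agar, where all three require it, for seven days at 25 °C in darkness, and confirm losses with a complemented strain.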